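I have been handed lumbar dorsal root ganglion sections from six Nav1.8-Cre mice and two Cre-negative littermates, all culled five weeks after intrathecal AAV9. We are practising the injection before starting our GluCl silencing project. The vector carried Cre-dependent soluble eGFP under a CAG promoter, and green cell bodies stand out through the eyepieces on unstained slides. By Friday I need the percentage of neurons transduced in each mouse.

Ordinarily I would stain for GFP and count, which can miss cells when each holds very little protein. That is a risk with tagged GluCl after intrathecal delivery, possibly because a membrane channel fusion accumulates poorly. Positive neurons blend into background even with antibodies. For that construct I would detect the tag's mRNA by in situ hybridisation and take my cutoff from a negative-control probe.

These mice, though, received soluble eGFP, and there is enough to see without staining. Protein is plentiful, so antibody counting will do.

I will stain for GFP and a neuronal marker, include a section without primary antibody, and keep the microscope settings constant. After fixing a cutoff above background, I will outline at least 300 neurons per mouse and divide the positives by the total. The injected Cre-negative littermates get identical treatment, since they reveal any expression that escapes Cre control. I will also check that the green neurons are mostly small to medium, as expected for Nav1.8. Friday's percentages will apply to this vector only.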